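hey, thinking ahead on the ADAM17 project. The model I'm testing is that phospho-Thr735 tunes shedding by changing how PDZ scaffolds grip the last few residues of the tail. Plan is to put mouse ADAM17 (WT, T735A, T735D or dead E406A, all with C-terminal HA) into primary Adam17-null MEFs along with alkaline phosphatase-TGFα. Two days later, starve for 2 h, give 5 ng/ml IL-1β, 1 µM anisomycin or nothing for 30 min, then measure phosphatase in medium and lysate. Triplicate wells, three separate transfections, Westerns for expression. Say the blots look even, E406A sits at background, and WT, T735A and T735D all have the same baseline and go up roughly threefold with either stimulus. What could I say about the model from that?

I'm picturing a newly made ADAM17 molecule in one of these cells. It leaves the ER with iRhom, loses its prodomain in the Golgi and reaches the surface with its tail in the cytoplasm. A PDZ scaffold approaching that tail normally recognises the last few side chains together with the free terminal carboxylate. On this molecule, though, the native ending runs straight into HA. The carboxylate has become a peptide bond, and the new terminus belongs to the tag.

So through two days of expression and two hours of starvation, the molecule is probably not being held in the way the model requires. When IL-1β or anisomycin arrives, p38 activates within minutes and can still phosphorylate Thr735, roughly ninety residues upstream, but there is little or no grip left to adjust. Could binding survive the tag? Some PDZ domains accept internal motifs, but I wouldn't count on that for a model built on the terminal residues. The loss is likely to be nearly complete, and it affects all the constructs, with no endogenous ADAM17 to supply a normal tail.

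Does the threefold response reassure me? It shows that the enzyme works, but rapid activation can proceed through iRhom2 without ADAM17's tail. Even blots and a silent E406A likewise say nothing about scaffold binding. I would expect these matching results whether the model were right or wrong.

I could therefore say only that Thr735 phosphorylation isn't needed for basal or stimulated TGFα shedding by C-terminally tagged ADAM17 under these conditions. The PDZ model would remain untested. I'd remake the constructs untagged, detect them with an ADAM17 antibody, add a version lacking the terminal PDZ motif, and check scaffold binding by co-immunoprecipitation. If the native-ended variants bound scaffold and still shed identically, that would count against the model in these cells.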